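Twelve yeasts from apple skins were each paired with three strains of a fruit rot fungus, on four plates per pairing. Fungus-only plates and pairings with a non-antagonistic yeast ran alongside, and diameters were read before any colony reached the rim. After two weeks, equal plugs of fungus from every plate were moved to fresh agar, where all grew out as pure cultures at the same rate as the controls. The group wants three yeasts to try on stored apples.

A hasty ranking by size would misplace any yeast that killed the fungus after it had spread. Whether that can happen here follows from how a diameter arises.

A colony growing alone reaches diameter C. Beside a yeast it reaches T, so the lost growth is C − T, and percentage inhibition is 100 × (C − T)/C. Dead mycelium still occupies the ground it once covered, so T records past expansion and says nothing about survival. When survival is unknown or varies, selection needs a second quantity, vitality, equal to 100 × treated regrowth/control regrowth on fresh medium.

Here every transfer grew at the control rate. Vitality is therefore about 100 throughout, all suppression was reversible, and inhibition alone separates the yeasts. The ordinary ranking is right.

Calculate inhibition for each plate, check that replicates agree, and average within each strain. Compare those means with the non-antagonistic yeast, which shows the cost of simply having a neighbor. Take the three that most consistently exceed it across strains, confirm their identity and safety, and proceed to the apples.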